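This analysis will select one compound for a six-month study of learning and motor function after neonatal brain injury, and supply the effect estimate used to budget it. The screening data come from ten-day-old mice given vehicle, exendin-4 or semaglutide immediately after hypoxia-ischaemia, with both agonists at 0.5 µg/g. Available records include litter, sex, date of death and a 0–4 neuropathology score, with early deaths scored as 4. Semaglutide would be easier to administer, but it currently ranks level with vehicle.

The usual approach would advance the compound with the best mean score, but this assumes that equal doses are equally well tolerated. In injured pups, semaglutide can produce rapid hypoglycaemia lasting a day or longer, with deaths, at a dose where exendin-4 does not. Since low glucose aggravates the lesion, the ranking could discard an effective drug. Selection will therefore wait for the following work.

1. We will first obtain glucose profiles for both agonists and vehicle in injured pups, sampling before treatment and at 0.5, 2 and 24 hours. These profiles determine whether the screen can be taken at face value.
2. We will tabulate mortality by arm and present scores for all pups and for survivors alone, recognising that survivors are a selected group.
3. Any fall in glucose will prompt oral supplementation at 2 mg/g, with repeat readings to guide further amounts.
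4. Each compound will have its own titration. Semaglutide will be given once, at doses spanning about 0.1–0.5 µg/g.
5. Vehicle, the screening dose and a reduced dose will each be tested with and without glucose. Benefit that appears at the screening dose under supplementation, judged against supplemented vehicle, will count as support for masking.
6. Brain cAMP at 30 minutes will serve as an indirect check of engagement before any compound is rejected for poor penetration.
7. Temperatures will be logged after return to the nest, so that cooling is not mistaken for direct protection.

We will rank the compounds at regimens that preserve normal glucose without excess mortality. The budget will use the effect and survival at the winning regimen, allowing for behavioural effects to differ from histological ones.

Support for masking is sparse and comes from a single strain, which is why step 5 tests it directly. If glucose proves normal, we will review exposure, timing and power before choosing.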